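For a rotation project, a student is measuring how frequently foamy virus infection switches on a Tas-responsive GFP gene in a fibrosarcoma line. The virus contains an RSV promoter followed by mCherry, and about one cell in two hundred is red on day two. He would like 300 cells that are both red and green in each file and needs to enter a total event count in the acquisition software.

The mCherry has its own promoter, so it marks silent and defective genomes that a Tas-linked reporter would miss. A cell is red with probability f, and a red cell activates GFP with probability p. Thus N cells yield k = Nfp double positives, and N = k/(fp). Because Tas starts from a weak promoter, assume p is near 0.1 even in permissive cells. He needs 300/(0.005 × 0.1) = 600,000 events, five times what guessing half would suggest. Evidence for that p is limited, so he should confirm it in a low-multiplicity pilot.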